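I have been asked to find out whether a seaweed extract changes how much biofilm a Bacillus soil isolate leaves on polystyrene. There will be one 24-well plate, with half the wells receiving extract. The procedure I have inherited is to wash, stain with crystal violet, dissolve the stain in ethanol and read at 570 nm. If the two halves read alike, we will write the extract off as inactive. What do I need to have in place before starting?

I need to know that a match in the eluates reflects a match in the wells, and the reader sees only dissolved dye. Robust Pseudomonas biofilms on glass retain more dye after ethanol when grown with low-molecular-weight DNA, even though their ethanol readings stay near control levels. For Bacillus on plastic with an extract, I should assume neither that bias nor complete recovery. Extra wells would not tell me, because they would repeat any recovery error.

With only one plate, a second elution costs me an hour. After reading the ethanol, I will drain the wells and look for color. Even if they look clear, I will give every treated and control well an equal volume of 10% v/v acetic acid for 1 hour, then read at 570 nm. The solvent affects absorbance, so I will compare extract with control within each fraction. Extra dye would need an independent count before I called it extra cells.

I will keep the plate for the acid step and report no effect only if both comparisons match.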